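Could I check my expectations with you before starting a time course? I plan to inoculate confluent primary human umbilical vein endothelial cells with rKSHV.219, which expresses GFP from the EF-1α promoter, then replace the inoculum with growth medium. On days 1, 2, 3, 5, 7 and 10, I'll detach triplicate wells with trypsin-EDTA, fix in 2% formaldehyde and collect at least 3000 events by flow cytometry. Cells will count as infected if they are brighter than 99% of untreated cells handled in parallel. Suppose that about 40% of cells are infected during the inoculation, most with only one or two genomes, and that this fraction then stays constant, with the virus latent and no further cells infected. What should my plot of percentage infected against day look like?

Let's draw the true infected fraction as a flat line at 40%, then ask when each of those cells crosses our fluorescence gate. The genome must reach the nucleus and be transcribed, and GFP must mature and accumulate above the considerable autofluorescence of these large cells. Fixation may cost us a little more signal.

Would that delay be over by day 1? With many genomes per cell it might nearly be, but we mostly have one or two, and even EF-1α can be subdued on a viral episome acquiring latent chromatin. GFP has a half-life of roughly a day or more, and confluent cells scarcely dilute it by division. Even with constant synthesis, we therefore need several days to approach full brightness. If a cell's eventual GFP signal is only modestly above the gate, it will score negative for much of that time. Here that could describe a large share of the infected cells, while our roughly 1% background is too small to matter.

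We should therefore expect a rising curve, starting well below 40% on day 1, climbing over days 2–5 and probably levelling towards 40% around days 5–10. Those timings are rough, and persistently dim cells may keep the plateau lower. The rise would look like spread even though no new cells are infected.

To separate the two, we should stain parallel wells for nuclear LANA dots at early and late times. That fraction should stay near 40% while GFP catches up.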